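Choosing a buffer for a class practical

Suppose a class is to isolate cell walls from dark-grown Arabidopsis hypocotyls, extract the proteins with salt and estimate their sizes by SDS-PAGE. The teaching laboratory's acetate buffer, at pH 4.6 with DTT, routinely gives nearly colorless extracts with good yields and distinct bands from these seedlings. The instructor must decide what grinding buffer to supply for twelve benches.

The existing buffer is the right choice. Some wall preparations do brown badly despite DTT, notably those from five-week-old Marchantia tips at pH 4.6, whose color survives 10DG desalting. Such darkening calls for a small trial of TCEP, DTT and PVPP together during grinding. These hypocotyl extracts, however, are already nearly colorless and contain good protein, which is all that a reformulation would aim to achieve. Supply the usual buffer, cold and with fresh DTT, and have the class purify, extract, desalt and run their gels as normal.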